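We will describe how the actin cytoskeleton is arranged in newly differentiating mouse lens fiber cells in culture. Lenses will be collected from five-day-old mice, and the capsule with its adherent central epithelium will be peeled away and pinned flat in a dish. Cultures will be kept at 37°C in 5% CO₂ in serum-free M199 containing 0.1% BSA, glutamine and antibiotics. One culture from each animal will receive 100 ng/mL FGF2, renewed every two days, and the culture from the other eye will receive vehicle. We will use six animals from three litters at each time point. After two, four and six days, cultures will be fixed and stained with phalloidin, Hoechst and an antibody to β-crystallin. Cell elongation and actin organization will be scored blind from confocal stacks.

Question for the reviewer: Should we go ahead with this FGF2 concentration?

Lens epithelial cells respond to FGF2 in a graded way, with low concentrations favoring proliferation and higher ones driving elongation and fiber differentiation. At 100 ng/mL, the proposal sits comfortably in the differentiating range. That suits an aim of describing actin in new fiber cells, which calls for a dependable stimulus and does not require finding the smallest effective dose.

The most serious way to be misled would be to score fibers that were already present at dissection, since these would be elongated and positive for β-crystallin whatever the treatment. Using central epithelium largely excludes the equatorial cells that have begun to differentiate. Any remaining fiber material should also appear in the vehicle culture from the other eye, so it is unlikely to pass for a response to FGF2.

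Phalloidin stains filamentous actin in any cell, and lens epithelial cells that turn toward a myofibroblast fate also lengthen and build prominent bundles. However, the cells remain on their own capsule without serum, which limits the drive toward that fate, and β-crystallin staining lets the authors tie the actin pattern to fiber identity in the same cells. Strong FGF2 stimulation is also expected to produce multilayering, which could resemble elongation or denser actin in a flat image. Confocal stacks with stained nuclei should separate piled cells from long ones, and blind scoring protects that judgment.

A response could be obscured if FGF2 decayed in the warm medium or stuck to the dish. The BSA limits adsorption, while the generous dose and renewal every two days should maintain adequate stimulation. Sampling at two, four and six days should span early elongation and the later accumulation of β-crystallin, so a weak signal at the first time point would not be mistaken for failure. Six animals from three litters, with paired eyes, are reasonable for a descriptive study.

I am confident that the concentration is appropriate, and the authors should go ahead with 100 ng/mL as proposed.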